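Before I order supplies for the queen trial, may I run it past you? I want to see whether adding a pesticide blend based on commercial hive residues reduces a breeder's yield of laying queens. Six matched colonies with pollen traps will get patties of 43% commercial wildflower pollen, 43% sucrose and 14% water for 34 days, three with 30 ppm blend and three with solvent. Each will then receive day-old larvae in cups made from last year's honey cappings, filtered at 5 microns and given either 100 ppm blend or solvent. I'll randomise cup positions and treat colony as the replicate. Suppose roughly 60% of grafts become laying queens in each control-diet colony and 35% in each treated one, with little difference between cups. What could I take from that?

My first thought is whether the controls are clean enough, since both wax and commercial pollen carry pesticides, and a 5 micron filter won't remove dissolved residues. To erase the contrast, though, background would need to approach the added doses in toxic effect. I'd roughly expect tens to hundreds of parts per billion in pollen, and up to a few ppm in cappings, which are relatively clean wax. Against 30 and 100 ppm, that is small. A 60% yield in the controls is also reasonable, and shared contamination wouldn't create the gap between diets. I'd freeze a sample of each material, but wouldn't change supplies over this.

Next I wonder whether outside forage would dilute the treatment. Traps don't catch everything, but they push the bees towards the patties, and 34 days covers the development of the nurses that will rear the grafts. Some dilution would tend to shrink the effect. The weak cup effect is plausible too, because lipophilic compounds tend to stay in wax, while nurses eat the patties directly.

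I'd go ahead, and read that result as evidence that this dietary blend cuts laying queen yield by about 25 percentage points, or roughly 40% in relative terms, with the exact size loosely estimated from three colonies per diet. Adding the blend to cups would have shown little additional effect under these conditions. The dietary result applies to the whole rearing colony at this dose, so it could reflect poorer nursing or jelly as well as direct larval toxicity. Either way, the breeder gets fewer laying queens.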